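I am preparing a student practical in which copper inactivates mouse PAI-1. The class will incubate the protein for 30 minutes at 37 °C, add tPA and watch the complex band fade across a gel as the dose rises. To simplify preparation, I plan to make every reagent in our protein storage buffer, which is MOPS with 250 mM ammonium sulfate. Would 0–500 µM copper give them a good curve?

That buffer may leave the bands looking much alike, because the ammonium sulfate that preserves PAI-1 can also shield it from copper. As a rough guide, the midpoint exceeds 1000 µM at 250 mM salt but is near 150 µM at 100 mM. Keep the stock on ice in storage buffer, and have students dilute it 2.5-fold into copper in pH-corrected MOPS without ammonium sulfate as they start. These figures may not transfer to your mouse protein, so rehearse at both salt concentrations, each with an incubated copper-free control, before fixing the doses.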